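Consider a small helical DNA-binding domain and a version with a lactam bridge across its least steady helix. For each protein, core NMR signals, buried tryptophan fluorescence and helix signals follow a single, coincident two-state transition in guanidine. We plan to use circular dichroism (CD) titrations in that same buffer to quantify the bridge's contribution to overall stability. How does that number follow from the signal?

Securing a labile helix calls for care when two-state unfolding is merely assumed. In insulin glargine with a diselenide anchor, the CD fit predicts much more core protection than hydrogen exchange shows. Here, independent core and helix probes establish two-state behavior for both proteins, so the ordinary derivation applies.

Every molecule is either folded or unfolded. If f is the unfolded fraction, the measured ellipticity is the weighted average θ = (1 − f)θN + fθU, where θN and θU are the native and unfolded baselines. Rearranging gives f = (θ − θN)/(θU − θN).

The unfolding equilibrium constant is K = f/(1 − f), and therefore ΔG = −RT ln K. With the usual linear dependence on guanidine concentration D, we have ΔG(D) = ΔG(0) − mD. Fit each full curve to these relations, allowing sloping baselines.

Because helix and core unfold together, each intercept describes the entire domain. Subtract the parent's ΔG(0) from the bridged protein's, propagate the errors, and report the result as the global gain.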